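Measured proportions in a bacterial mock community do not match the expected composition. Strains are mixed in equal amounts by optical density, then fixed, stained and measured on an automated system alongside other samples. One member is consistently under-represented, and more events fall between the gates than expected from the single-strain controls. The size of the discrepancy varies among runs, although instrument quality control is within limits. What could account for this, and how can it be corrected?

Two effects are likely. Equal optical density does not mean equal cell numbers, so a large-celled strain will be consistently under-represented. Count each fixed stock and mix by number.

The variable events between gates suggest carryover from other samples. Run stained blanks after dense samples, and compare the mock community run first on a clean system, run mid-sequence, and stained by hand. High counts in the blanks call for more cleaning, usually dilute bleach and thorough rinsing. Distortion only after automated staining, despite low blanks, suggests cleaner residue or inconsistent staining, so add rinses and check dye delivery and timing. If the wash is FlowClean, try 1% in ultrapure water with two water rinses, since stronger solutions can distort DAPI patterns. Beads can miss all of these.

If the hand-stained mixture also has intermediate events, check for aggregates by microscopy. Gentle sonication helps, whereas widening the gates only hides the problem.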